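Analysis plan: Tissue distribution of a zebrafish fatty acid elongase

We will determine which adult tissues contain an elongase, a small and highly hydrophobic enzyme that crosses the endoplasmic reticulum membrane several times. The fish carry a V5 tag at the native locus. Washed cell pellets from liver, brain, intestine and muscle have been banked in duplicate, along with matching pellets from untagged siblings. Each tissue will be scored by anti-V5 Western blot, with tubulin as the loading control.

Scoring from a routine blot could list a tissue as negative when sample warming had erased its band. Even 37°C can do this to a highly hydrophobic protein while sparing tubulin and other multipass proteins. No negative score will therefore be assigned without a room-temperature preparation.

**Preparation.** Pellets will receive DNase I to reduce viscosity, followed by an equal volume of room-temperature 2× Laemmli buffer (2% SDS and 5% β-mercaptoethanol final). Each lysate will be halved before incubation for about 45 minutes at either room temperature or 37°C. Scarce samples will receive room temperature only.

**Scoring.** Equal loads will be run beside matched sibling controls and imaged with a long exposure. We will score all tissues under the condition giving the clearest tag-specific band, allowing migration about 20–25% below predicted mass. Both conditions are included because the benefit of omitting warmth is sparsely documented.

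**Blank lanes.** Accidentally warmed samples will remain unconfirmed until repeated from the duplicate pellet, since any aggregation may be irreversible. Persistent blanks will prompt immunofluorescence, altered extraction or transfer, and verification of the tagged allele and transcript.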